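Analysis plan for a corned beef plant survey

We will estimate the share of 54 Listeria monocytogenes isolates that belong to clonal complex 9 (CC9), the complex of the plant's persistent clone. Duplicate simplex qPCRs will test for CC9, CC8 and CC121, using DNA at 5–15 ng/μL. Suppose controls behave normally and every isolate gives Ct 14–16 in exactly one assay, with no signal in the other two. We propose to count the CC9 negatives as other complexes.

A negative CC9 result misleads when a clone member lacks the target gene, lmo1118, and is excluded without any other identification. Weak signals can likewise suggest the wrong complex. In this dataset, every CC9-negative isolate is clearly positive for CC8 or CC121, comfortably below Ct 18. Each exclusion therefore rests on a positive identification, and no isolate is unassigned.

We will use the qPCR assignments as they stand and report the CC9 share as the number of CC9 positives divided by 54.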